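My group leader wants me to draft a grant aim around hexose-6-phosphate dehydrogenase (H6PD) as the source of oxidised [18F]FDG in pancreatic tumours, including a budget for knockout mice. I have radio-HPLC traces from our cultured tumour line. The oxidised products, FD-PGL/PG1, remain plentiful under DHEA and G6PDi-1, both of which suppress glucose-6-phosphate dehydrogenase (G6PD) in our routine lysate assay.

The choice of mouse depends on having excluded G6PD, and I do not think we have. Our assay uses glucose-6-phosphate, while the same drugs can actually increase tracer uptake and FD-PGL/PG1. Their agreement is little comfort, because G6PD knockdown can still remove roughly two thirds of that metabolite while H6PD knockdown barely touches it. We could end up deleting the wrong gene.

I need three sets of cultures first, with control, G6PD or H6PD siRNA. Once blots for both proteins show selective depletion, at around three days, I will give the intact cells tracer for an hour in 1 g/L glucose. I will express lactone plus acid as a share of all peak areas, then multiply by uptake per cell for amounts. The aim will name whichever enzyme's loss reduces the products.

I also want the lysate assay rerun on FDG-6-phosphate, with each drug present and absent.

The supporting evidence is thin and unconfirmed in animals, and some laboratories do find a role for H6PD. Our own knockdowns must come before the budget.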